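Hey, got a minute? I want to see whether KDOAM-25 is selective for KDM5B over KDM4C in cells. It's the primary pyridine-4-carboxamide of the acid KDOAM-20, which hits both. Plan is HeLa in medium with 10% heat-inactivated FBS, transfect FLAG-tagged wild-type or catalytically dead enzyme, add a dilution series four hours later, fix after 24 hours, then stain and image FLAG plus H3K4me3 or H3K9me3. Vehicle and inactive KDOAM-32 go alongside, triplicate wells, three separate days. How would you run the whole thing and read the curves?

Run it as planned, using roughly 0.1–100 µM at constant DMSO. Measure nuclear H3K4me3 for KDM5B and H3K9me3 for KDM4C within matched FLAG intensity gates. Scale each dose from vehicle-treated wild type (0%) to dead enzyme (100%), fit each day separately, and compare EC50s. Selectivity means H3K4me3 recovers while H3K9me3 stays low. If KDM4C stays flat, report a lower bound. KDOAM-32 should do nothing, and doses that kill cells should be excluded.

Hydrolysis to KDOAM-20 would blur the comparison, but primary aromatic amides are generally stable at neutral pH and poor substrates for serum esterases. Meaningful conversion within 24 hours is unlikely, so read the curves as KDOAM-25's own.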